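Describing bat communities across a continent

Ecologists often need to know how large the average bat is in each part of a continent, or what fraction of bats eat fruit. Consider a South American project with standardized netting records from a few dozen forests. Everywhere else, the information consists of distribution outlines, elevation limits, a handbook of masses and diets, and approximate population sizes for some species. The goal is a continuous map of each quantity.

Begin by letting each species present count once. It may seem more realistic to weight bats by population size divided by range area, but that assigns one density to a species' strongholds and margins alike. A bat that is scarce in a forest can then dominate its estimate. Leaving abundance out causes bias only if common and rare species differ systematically in the trait. Where they differ little, crude weights mostly contribute error.

To build the map, select distributions for the season of interest, cut away unsuitable elevations, and stack them on an equal-area grid. Include species whose populations are unknown. Take logarithms of skewed traits such as mass. In a cell containing S species with trait values t, the mean is Σt/S. The fruit-eating fraction is the number of fruit-eating species over S. If movement is also mapped, keep full migrants, altitudinal migrants and nomads apart.

Next, examine the assumption within each netted forest. Correlate log abundance with log mass, and use analysis of variance for diet. If fruit eaters are consistently the commonest bats, equal weights will understate their share.

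Then validate at widely separated forests withheld from any fitting. Calculate Σnt/Σn, with n as captures per unit of netting effort and diet coded as 1 or 0. Regress mapped values on these observations, recording R² and slope. Try abundance weights too, repeating the comparison on identical species sets, and accept them only for quantities they predict better. Diet may give a different verdict from mass.

Read the finished map cautiously. Contrasts can shrink by half or more, peaks are underestimated, and correct species totals do not guarantee correct traits. Functional divergence is usually poorly recovered under any weighting. These expectations derive mainly from winter birds, whose imperfect counts may flatter equal weights, so bats need their own validation. Wherever reliable local abundances exist, use them.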